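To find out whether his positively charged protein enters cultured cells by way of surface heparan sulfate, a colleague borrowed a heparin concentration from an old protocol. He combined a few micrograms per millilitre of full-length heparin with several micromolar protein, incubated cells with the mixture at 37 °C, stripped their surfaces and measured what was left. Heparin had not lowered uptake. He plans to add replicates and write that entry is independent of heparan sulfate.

Most people would also repeat that dose first, but replicates cannot make it a valid competitor. Long chains facing surplus protein can clump it, and uptake can climb severalfold, probably by endocytosis of the clumps. Surface stripping will not remove that signal.

He should vary the dose instead. Dividing heparin's µg/mL by its kDa gives micromolar chains, from which he gets R, the proteins supplied per chain. Capacity, n, is roughly the magnitude of the chain's charge divided by the protein's. His series should run from R well above n down to n/3 or lower, where a competition control belongs. He must measure the direction, since sparse heparin inhibits in some systems and the reason for the disagreement is unknown.

If a dose raises uptake, he should look for particles by light scattering, see whether it inhibits at 4 °C relative to chilled protein alone, and check that short fragments give no rise. All three together would implicate aggregates.

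His conclusion should wait for a test with heparinase-treated or heparan sulfate-deficient cells.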